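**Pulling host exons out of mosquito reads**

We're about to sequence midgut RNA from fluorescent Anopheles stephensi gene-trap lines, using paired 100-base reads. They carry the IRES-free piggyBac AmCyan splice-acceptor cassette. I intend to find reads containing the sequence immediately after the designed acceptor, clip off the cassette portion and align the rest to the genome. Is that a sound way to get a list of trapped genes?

**Best answer:** Yes, that search suits your cassette.

The approach runs into trouble with the version carrying the Drosophila C virus internal ribosome entry site (IRES). With that construct, host exons in this species can join a cryptic acceptor just before AmCyan. The sequence following the designed acceptor is then spliced away, and a search for it misses those transcripts.

You are using the IRES-free version, which lacks that cryptic site and splices as designed. The sequence you plan to search for will therefore sit directly against the host exon, where you want it.

Look for it in both orientations, remove the cassette bases, and map host segments of at least 15 bases. Compare their ends with host splice donors, remembering that a transposon can also land within an exon. From there, treat the candidates as you would in any insertion-mapping project. Go ahead with the designed junction as your query and build the gene list from the exons it recovers.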